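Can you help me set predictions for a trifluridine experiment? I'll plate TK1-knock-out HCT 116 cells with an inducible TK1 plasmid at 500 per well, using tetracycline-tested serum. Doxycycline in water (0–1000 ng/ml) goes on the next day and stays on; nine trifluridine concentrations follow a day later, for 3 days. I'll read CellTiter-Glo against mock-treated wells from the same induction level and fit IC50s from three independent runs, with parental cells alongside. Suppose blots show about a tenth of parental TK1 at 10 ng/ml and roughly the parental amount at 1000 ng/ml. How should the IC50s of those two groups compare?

Trifluridine must be phosphorylated by TK1 before it can enter DNA, so cells with little TK1 activate less drug. Doxycycline can slow growth by inhibiting mitochondrial translation, but that is generally slight at 1 µg/ml or below, and normalising within each induction level removes its baseline effect. It is unlikely to rival a tenfold change in the activating enzyme.

The 10 ng/ml group should therefore have the higher IC50, lying between the parental and uninduced knock-out values, while the 1000 ng/ml group should be close to parental. The gap need not be tenfold, because uptake and later metabolic steps also limit how much drug reaches DNA.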